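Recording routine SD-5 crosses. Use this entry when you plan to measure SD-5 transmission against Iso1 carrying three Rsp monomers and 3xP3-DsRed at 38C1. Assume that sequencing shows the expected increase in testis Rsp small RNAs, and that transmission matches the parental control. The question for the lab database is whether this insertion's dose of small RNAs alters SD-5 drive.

1. Check which haplotype the claim concerns. With SD-Mad, this cassette hides a real reduction in drive despite small RNA overexpression, so a negative calls for excision and retesting. Here the driver is SD-5, which the marker-free insertion also leaves unchanged.

2. Keep using the marked stock. A marked allele is acceptable in an assay where it agrees with its excised counterpart, and this is such an assay. New Cre crosses would cost generations without changing the reading.

3. Calculate transmission in the normal way. Divide SD-5 offspring by total offspring for each male, and compare with parental males of matched background. Treat fathers as the replicates, because drive can vary among them, and give an interval for the difference.

4. Record the haplotype and RNA level with the result. SD-5 does not deplete Rsp small RNAs, and its response does not speak for other drivers or larger doses.

5. Accept the negative, since it does not depend on the marker. Enter it as "no detectable effect on SD-5 drive against Iso1 at this dose."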